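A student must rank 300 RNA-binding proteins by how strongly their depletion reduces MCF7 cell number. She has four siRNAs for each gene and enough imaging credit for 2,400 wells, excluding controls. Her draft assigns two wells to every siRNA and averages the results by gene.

1. Pool each gene's siRNAs equally, at 20 nM total, in independent duplicates. What does this gain?

Using 600 wells, she can rank genes as reproducibly as her draft would with 2,400.

2. Where should the savings go?

They should buy different sequences against top candidates, because repetition cannot remove off-target bias.

3. Will this hold in her cells?

Reports disagree, so she should try both formats on some genes with equal replication, keeping pools unless singles correlate clearly better with another supplier's averaged siRNAs.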